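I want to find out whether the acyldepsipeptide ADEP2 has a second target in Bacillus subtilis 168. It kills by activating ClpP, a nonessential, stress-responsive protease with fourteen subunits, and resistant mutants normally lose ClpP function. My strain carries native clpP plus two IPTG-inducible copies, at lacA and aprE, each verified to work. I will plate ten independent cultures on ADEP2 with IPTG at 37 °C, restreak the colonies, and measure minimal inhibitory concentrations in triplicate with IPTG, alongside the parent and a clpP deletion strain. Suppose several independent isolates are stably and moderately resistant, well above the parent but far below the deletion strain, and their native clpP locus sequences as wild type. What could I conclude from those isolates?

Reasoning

Three working copies of clpP make ordinary loss of function an unlikely route to resistance. If one copy suffers a null mutation, the other two still supply protease for ADEP2 to activate, and three independent hits would be vanishingly rare. Losing induction would be more economical, since one repressor mutation might silence both added copies. However, native clpP would remain, so susceptibility should return only to about that of ordinary strain 168. That matters only if induction makes the parent markedly hypersensitive.

The copies are not fully independent, though, because their products assemble together. A missense mutation in one could yield a subunit that still enters the complex but impairs its activation. With equal expression and random mixing, a third of the subunits would be mutant. The share of entirely normal tetradecamers would then be two thirds to the fourteenth power, about 0.3 percent, or about 6 percent for seven-membered rings. Mixed complexes may retain some activity, so a single mutation could plausibly give stable, intermediate resistance. Two of the three places where it could arise are lacA and aprE, which sequencing the native locus would miss. Recurrence in independent cultures would be expected.

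The deletion strain also limits the interpretation. It grows at concentrations that stop these isolates, so their inhibition still appears to require ClpP. A second target sufficient to block growth at those concentrations should have stopped the deletion strain too. Increased efflux or reduced ClpP abundance would fit the pattern more easily.

These isolates would therefore show heritable resistance arising outside the native clpP locus, but would not establish a second target or even a mechanism independent of ClpP. An interfering allele in an added copy is a serious risk, although its frequency is uncertain. Before interpreting them further, sequence their genomes with all three copies and their control regions resolved separately, and move any candidate mutation into the clean parent to test whether it reproduces the resistance.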